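Read quickly, a DNA mismatch repair gel can credit repair that never happened. The assay scores restored cutting by the enzyme PstI, but PstI can also nick an unrepaired site, and a nearby nick opposite produces the same fragments. Any readout based solely on size will pool products of different origin under the anticipated name.

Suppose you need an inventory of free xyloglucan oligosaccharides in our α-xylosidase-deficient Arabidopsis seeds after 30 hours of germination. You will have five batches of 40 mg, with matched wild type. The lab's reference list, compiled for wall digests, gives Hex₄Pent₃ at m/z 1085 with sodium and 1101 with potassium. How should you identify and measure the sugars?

A match at 1101 is no more conclusive than a DNA fragment of the right length. The potassium adduct corresponds to real repair, and the impostor is the oxidized sugar's sodium adduct, only 0.021 Da heavier. Using the list with routine MALDI-TOF would give too few compounds and too much unmodified sugar.

Oxidation can be substantial in these seeds, so never presume potassium. Unlike false repair, the extra signal belongs in your inventory and should be measured rather than subtracted.

1. Extract in 70% ethanol without glycanase, centrifuge, dry the supernatant and redissolve in water.
2. Run high-resolution negative-mode LC-MS/MS, seeking each expected ion and its partner 15.995 Da higher, such as 1061.341 and 1077.336.
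3. Confirm reducing-end oxidation by a 136 Da loss replacing 120.
4. Integrate every form individually.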